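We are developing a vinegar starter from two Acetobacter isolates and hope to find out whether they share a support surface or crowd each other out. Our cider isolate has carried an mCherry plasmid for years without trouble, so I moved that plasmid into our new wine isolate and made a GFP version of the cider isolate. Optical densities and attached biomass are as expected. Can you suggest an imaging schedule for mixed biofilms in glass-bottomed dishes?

Schedule single cultures first. The plasmid's good record in the cider isolate does not carry over to the wine isolate. Among clinical Streptococcus mutans, the same mCherry construct can cause clumping in one isolate and no visible change in another. Nobody knows how common that is, and your density and biomass readings cannot reveal it.

Begin by making a GFP wine strain, which gives you both isolates in both colors. Next, grow those four and the two plasmid-free parents individually in three independent rounds. Counterstain them alike in a separate channel, and image at least five sites per dish. Score lawn versus aggregates, coverage, aggregate size and thickness. Exclude strains that consistently fall outside their parent's replicate variation, whichever color they carry.

Only then select a green and red pair. Use both reciprocal pairs if all qualify, or another vector if no pair does. Grow the partners alone and 1:1 with total inoculum held constant, and judge crowding from each strain's height, volume per area and overlap, including side views.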